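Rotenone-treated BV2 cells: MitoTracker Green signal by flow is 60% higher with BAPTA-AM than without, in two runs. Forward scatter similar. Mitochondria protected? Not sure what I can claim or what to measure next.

You can't claim protection yet. What you can say is that BAPTA-AM increased MitoTracker Green fluorescence in rotenone-treated cells in two experiments. Similar forward scatter argues against larger cells, but says little about mitochondrial health.

My first suspicion would be altered staining, since this dye is not fully independent of membrane potential, oxidative stress or efflux. Next is real accumulation because chelation has slowed mitophagy or autophagy as a whole, which could mean more damaged mitochondria. Protection is possible, but needs functional evidence.

Run vehicle, BAPTA-AM alone, rotenone alone and the combination in at least three independent experiments. Gate on live singlets, record absolute counts including floating cells, and match cell numbers during staining. A similar rise with BAPTA-AM alone would suggest an effect unrelated to rotenone injury.

The quickest discriminator is a dye-independent measure of mass, such as TOM20 and HSP60 by blot or intracellular flow. Alongside it, measure potential with about 20 nM TMRM, using FCCP as the depolarised control. Unchanged proteins would point to a staining effect. More protein with low TMRM relative to mass suggests retained damaged mitochondria, which you could test with mt-Keima or mitochondrial protein turnover with and without bafilomycin. Blot LC3-II with and without bafilomycin too, because a routine 10 µM BAPTA-AM can stall general autophagy in some cells. If flux falls in your BV2 cells, try 2.5 to 5 µM and recheck it before calling the effect mitophagy-specific.

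If potential and survival both improve, confirm with oxygen consumption before claiming mitochondrial protection. Respiration matters because rotenone-treated cells can maintain potential by running ATP synthase backwards.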